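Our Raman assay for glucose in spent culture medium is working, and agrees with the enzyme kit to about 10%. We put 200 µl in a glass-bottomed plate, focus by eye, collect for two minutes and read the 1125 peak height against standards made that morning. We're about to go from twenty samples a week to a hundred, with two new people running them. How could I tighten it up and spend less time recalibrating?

I'd divide the 1125 signal by the water band near 1640 cm⁻¹ in the same spectrum, which cancels most power and focus variation and should let you keep one calibration. Replace focusing by eye with a fixed offset, say 200 µm above the glass, and script the baseline subtraction and peak area.

Build the curve once with about six standards in your medium. Each day, check the wavenumber on silicon and run low and high controls from frozen aliquots, recalibrating only when they miss preset limits or the medium or optics change.

Spin out cells, cover the plate against evaporation, and have both newcomers run the same ten samples. Keep checking one sample in ten against the kit initially. If errors track culture age, fit reference spectra of glucose, lactate and medium together.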